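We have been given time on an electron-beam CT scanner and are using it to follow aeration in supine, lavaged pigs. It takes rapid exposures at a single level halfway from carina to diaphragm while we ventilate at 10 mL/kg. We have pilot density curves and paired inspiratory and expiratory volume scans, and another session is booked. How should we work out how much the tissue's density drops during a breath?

Expect your curves to understate the drop. Fast exposures reduce blur, but the lung still slides caudally through a stationary plane. At this level, pig lung becomes about 3 HU denser per millimetre towards the hila, so the tissue arriving on inspiration offsets some of the aeration signal.

Not every laboratory finds that gradient, so use the next session to measure it.

1. Record three adjacent slices simultaneously with the ventilator running, because breath holds permit extra recruitment.
2. Mask large vessels and bronchi consistently. Fit inspiratory density against position to obtain g, counting a cranial increase as positive.
3. Deformably register your volume pairs, inspect the match, and extract the slice's mean caudal travel d at each PEEP. Examine ventral, middle and dorsal bands too.
4. Calculate tissue change = observed change − g × d, using inspiration minus expiration. For illustration, −95 HU with 3 HU/mm and 5 mm becomes −110 HU.

This adjustment has not been directly validated. Test it by comparing tracked tissue with the fixed plane in your volumes, and meanwhile label the pilot drops as probably conservative.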